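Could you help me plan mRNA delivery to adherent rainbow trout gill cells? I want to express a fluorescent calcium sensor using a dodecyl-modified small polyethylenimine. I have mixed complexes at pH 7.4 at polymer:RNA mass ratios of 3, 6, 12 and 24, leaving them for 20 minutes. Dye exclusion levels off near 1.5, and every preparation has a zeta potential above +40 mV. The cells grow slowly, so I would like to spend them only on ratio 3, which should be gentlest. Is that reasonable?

Measure particle diameter before committing your cells to ratio 3. With lipid-modified polycations, keeping particles apart can take more polymer than binding the RNA does. Even at twice the binding threshold, complexes can aggregate despite near-complete encapsulation and a zeta potential above +40 mV. The clumps probably sink onto the monolayer and increase its dose, so your leanest mixture could be both the brightest and the most toxic.

1. Size all four preparations by dynamic light scattering after your usual 20 minutes. Repeat in your culture medium at the temperature the cells grow at. Treat diameters near or above a micron as a warning, even if the polydispersity index looks acceptable. This step costs no cells.

2. Remake any aggregating ratio in buffer at about pH 5.4, which protonates more amines. Keep the polymer, RNA, volume and waiting time identical, and measure size again.

3. Transfect with the four ratios and any acidic versions at one RNA dose. Include untreated, buffer-only and polymer-only wells, and measure viability alongside expression. If acidic mixing shrinks the particles and restores viability with the same amount of polymer, aggregation is implicated. Expression may fall as well.

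4. Image labeled RNA at about 4, 8 and 24 hours. Large puncta and early uptake would support settling.

5. Among the dispersed, well-tolerated preparations, choose the one giving the most cells with a usable calcium response. Try a higher ratio before adopting acidic mixing, which can reduce functional delivery.

The evidence for this behavior is narrow and comes from human cancer cells, so your own measurements must set the thresholds for trout. Settling is an inference, and pH may alter more than size. If every preparation stays small and the polymer-only wells reproduce the damage, free polymer is the likelier problem and a low ratio makes sense.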